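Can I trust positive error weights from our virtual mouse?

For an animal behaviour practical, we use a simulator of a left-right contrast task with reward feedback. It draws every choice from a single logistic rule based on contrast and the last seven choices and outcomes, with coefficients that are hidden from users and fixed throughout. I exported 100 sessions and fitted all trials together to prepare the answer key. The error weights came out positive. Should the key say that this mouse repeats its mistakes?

A hasty answer would dismiss those weights as an artefact of disengagement, and would throw away a real property of your simulator. That concern applies when an animal alternates between following the stimulus and sticking to one side. The sticking episodes contribute many errors, so a pooled fit can show repetition even if the engaged animal switches. One then separates the trials with a latent-state model.

Your mouse uses one rule with fixed coefficients. It has no second state to mix in, so the ordinary regression is the right analysis. I would finish the key as follows.

1. Construct the predictors separately within each session. If you do not know how the program initialises its history, use the first seven trials only to supply lags.

2. Code choices as +1 for right and −1 for left. Let win_k equal the choice k trials ago when it was rewarded, and let err_k equal it when it was wrong. Each is zero otherwise.

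3. Fit logit P(right) = bias + contrast terms + Σ(a_k·win_k + b_k·err_k), with k running from one to seven. Live animals would get an intercept per session, but one is enough here because the bias never changes.

4. Calculate confidence intervals and count the errors. A highly accurate virtual mouse provides relatively few, which makes b_k less precise than a_k.

5. Refit on most of the sessions and compare predicted with observed choice frequencies in the remainder. This helps catch a poorly specified contrast term.

6. State the result for each lag. Where b_k is positive and its interval excludes zero, the key can say that an error raises the probability of choosing that side again.

Even if the weights hardly decline with lag, they are estimates of what was programmed. If the intervals are too wide, export more sessions.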